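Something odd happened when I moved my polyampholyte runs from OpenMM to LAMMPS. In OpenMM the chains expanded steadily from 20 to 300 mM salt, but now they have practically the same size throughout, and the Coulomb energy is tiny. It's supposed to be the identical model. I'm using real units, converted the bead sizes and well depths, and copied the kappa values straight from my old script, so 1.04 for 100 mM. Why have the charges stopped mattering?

Your kappa is ten times too large. OpenMM uses inverse nanometers, while LAMMPS real units use inverse ångströms, so 1.04 gives a screening length of 0.96 Å instead of 9.6 Å. That is smaller than a bead, so the charges are almost completely screened throughout your series.

Divide every kappa by ten, giving about 0.0465 at 20 mM, 0.104 at 100 mM and 0.180 at 300 mM. Also check that the Coulomb cutoff was converted (3.5 nm becomes 35 Å) and that the dielectric matches your old value, usually 80, because LAMMPS defaults to 1.

Before rerunning, compare each energy term for one identical configuration in both engines. Watch the bonds too, since LAMMPS's harmonic coefficient should be half the OpenMM value after unit conversion.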